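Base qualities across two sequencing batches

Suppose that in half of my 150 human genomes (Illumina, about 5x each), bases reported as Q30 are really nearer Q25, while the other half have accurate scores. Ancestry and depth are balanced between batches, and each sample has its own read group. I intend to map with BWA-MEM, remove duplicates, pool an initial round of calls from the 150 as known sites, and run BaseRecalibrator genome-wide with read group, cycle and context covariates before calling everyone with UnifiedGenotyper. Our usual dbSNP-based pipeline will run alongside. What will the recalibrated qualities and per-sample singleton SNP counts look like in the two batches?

Building the mask from the same samples might look circular, but it only excludes sites from error counting. It covers roughly 1% of the genome or less, leaving billions of bases per read group, so individual calls cannot reinforce themselves. Missed true variants add very roughly 0.00001 mismatches per base, negligible beside error rates of 0.001–0.003.

Reported Q30 bases will therefore become about Q25 in the affected batch and stay near Q30 in the other. The affected batch's excess false singletons should largely disappear, leaving broadly similar counts, perhaps somewhat lower in that batch because noisier reads reduce sensitivity at 5x. The dbSNP pipeline should give nearly identical results.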